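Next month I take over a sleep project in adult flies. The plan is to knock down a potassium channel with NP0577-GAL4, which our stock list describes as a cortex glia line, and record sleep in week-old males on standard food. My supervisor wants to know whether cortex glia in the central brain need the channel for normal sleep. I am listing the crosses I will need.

A driver can label more kinds of glia than its name suggests. In hemispheres of fed, day-old larvae, NP0577-GAL4 marks all cortex glia plus some others, while "subperineurial" moody-GAL4 also marks nearly half of neuropil glia. Those patterns need not carry over to adults, but they give me reason to look for extra labeling in mine.

That means one more cross, to UAS-histone-RFP. I will raise males on the sleep assay's food and temperature, dissect at one week, and stain about ten central brains for Repo. I will classify glial nuclei by location and morphology before looking at RFP. Then I will work out what proportion of each subtype is labeled, and what proportion of labeled cells are cortex glia.

The tally will give me a list of suspects, without telling me which affects sleep. If only cortex glia are marked, I can use that name. If others are well represented, I will attribute any sleep change to NP0577-GAL4-expressing cells and spell out each population.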